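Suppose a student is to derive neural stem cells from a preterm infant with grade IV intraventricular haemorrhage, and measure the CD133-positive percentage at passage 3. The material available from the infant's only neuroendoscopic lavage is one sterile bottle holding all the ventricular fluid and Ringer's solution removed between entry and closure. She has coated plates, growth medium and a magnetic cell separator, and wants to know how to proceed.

Question 1. When does the choice of starting fluid affect the purity of such cultures?

It does so when the bloody cerebrospinal fluid from before irrigation can be kept apart from the lavage. The former grows into a population about two thirds CD133-positive by passage 3, and the latter into one about a quarter positive. Given that choice, one cultures the early fluid by itself.

Question 2. Does this student have that choice?

She does not, because everything is already in one bottle. Neither pouring off the first 50 mL nor taking the reddest sediment would recover the early fraction. Discarding part of the bottle would only waste cells, and lavage also yields stem-like cells.

Question 3. What should she do?

She should process the whole bottle in the ordinary way, spinning at 370 × g for 10 minutes, combining the pellets and plating them in her growth medium. She changes the medium at 24–48 hours and seeds later passages at 12,000 cells/cm². At passage 3 she measures CD133, continuing with the culture if it is pure enough for her needs and trying magnetic sorting if it is not.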